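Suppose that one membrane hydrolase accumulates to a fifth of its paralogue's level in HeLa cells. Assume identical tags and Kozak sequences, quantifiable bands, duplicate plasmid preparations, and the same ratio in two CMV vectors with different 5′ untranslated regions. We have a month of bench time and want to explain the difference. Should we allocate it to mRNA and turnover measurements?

A mechanism is being sought for a difference between candidates handled alike. The danger is that the handling suits only one, as when a bacterium seems unable to grow on a steroid because it was offered with the wrong carrier. In transfections, a backbone can likewise penalize one coding sequence, creating a gap that disappears in another vector.

That explanation predicts a ratio that moves with the construct. Here the region between promoter and start codon already varies, and the fivefold difference holds. An intrinsic cause, though unproven, is plausible enough to justify the month. Choose either vector, measure both transcripts by quantitative RT-PCR, and follow the decay of both proteins in parallel.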